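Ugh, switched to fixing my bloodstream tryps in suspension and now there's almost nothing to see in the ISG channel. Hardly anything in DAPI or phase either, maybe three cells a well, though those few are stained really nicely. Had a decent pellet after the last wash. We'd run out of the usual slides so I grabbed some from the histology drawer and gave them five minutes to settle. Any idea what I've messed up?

Your cells almost certainly washed off the slide. A decent pellet puts the loss after the spins, and the few nicely stained survivors say your fixation and ISG antibody are fine.

- The slides are the main suspect. Histology slides may be plain glass, and even charged ones can hold fixed tryps poorly. Cover clean glass with 0.01% poly-L-lysine for 15 to 30 minutes, rinse with water and air dry.
- Five minutes is also too short, as fixed tryps sink slowly and are less sticky than live ones. Give them 30 minutes in a humid box, using about 100,000 to 200,000 cells in 20 µl for a small well. A shallow drop gets them to the glass sooner.
- Protein in the settling buffer will compete for the surface, if you have any in there. Resuspend in plain PBS and only block once the cells are attached.

For a quick check, settle the same suspension on a histology slide and a freshly coated one, with a 5 minute and a 30 minute well on each. Look under phase before and after a couple of washes. That separates slide from timing in under an hour without using antibody. If there are hardly any cells even before washing, count the suspension, since it may be too dilute or still clumped at the bottom of the tube. Add and remove washes gently at the edge of the well, using a pipette rather than the aspirator.

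If they still won't stay, spin them onto coated coverslips in a 24-well plate at about 500 to 800 g for 5 minutes, or use a cytospin. Air drying them on also works, but flattens the cells and can alter the surface pattern.

If you kept the rest of that pellet in the fridge, use it for the retry, as fixed cells are usually good for several days in PBS.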